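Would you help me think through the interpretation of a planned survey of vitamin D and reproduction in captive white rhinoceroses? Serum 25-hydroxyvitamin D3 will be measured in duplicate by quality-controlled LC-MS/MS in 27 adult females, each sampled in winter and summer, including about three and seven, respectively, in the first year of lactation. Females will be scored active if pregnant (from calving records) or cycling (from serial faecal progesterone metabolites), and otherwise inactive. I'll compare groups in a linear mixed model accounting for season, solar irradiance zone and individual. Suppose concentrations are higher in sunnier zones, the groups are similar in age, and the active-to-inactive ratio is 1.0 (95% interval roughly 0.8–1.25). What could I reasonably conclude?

You could conclude that serum 25-hydroxyvitamin D3 shows no evident association with reproductive activity in these females, after allowing for season and zone. Active females could plausibly average 20% lower to 25% higher, so large differences are unlikely, while modest ones remain possible.

Could lactation be hiding a large difference? It involves only about ten of 54 samples. Even if it lowered concentrations by 20%, and all ten fell in one of two similarly sized groups, the ratio would shift by only roughly 8%, leaving the interpretation much the same. The higher values in sunnier zones fit sunlight contributing to vitamin D status, but across the range sampled, that status does not distinguish active from inactive females.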